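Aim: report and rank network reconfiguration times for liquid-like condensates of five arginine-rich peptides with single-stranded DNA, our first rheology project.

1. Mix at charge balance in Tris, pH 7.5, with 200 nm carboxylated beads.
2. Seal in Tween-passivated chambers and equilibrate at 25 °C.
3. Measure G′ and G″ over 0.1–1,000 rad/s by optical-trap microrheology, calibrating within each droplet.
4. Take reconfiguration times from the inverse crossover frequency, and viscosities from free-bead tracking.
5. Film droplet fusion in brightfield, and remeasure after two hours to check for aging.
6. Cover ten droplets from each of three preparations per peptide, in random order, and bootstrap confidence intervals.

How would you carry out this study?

The measurements are well protected against evaporation, wetting and aging, so the step to examine is the conversion of two curves into one time. When does the inverse crossover frequency equal the network's reconfiguration time? It does so exactly for a single Maxwell mode. These condensates could well have two, because flexible chains can change conformation quickly while peptide–DNA contacts rearrange more slowly.

A fast mode adds to G″ at frequencies where it adds little to G′, pushing the crossing upward. For illustration, two modes of equal viscosity with times of 10 and 200 ms give one clean crossing, corresponding to about 11 ms. If the fast mode's share varies with sequence, the crossover could report different motions for different peptides and misrank them, however tight the confidence intervals.

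Keep the measurements and change step four. Fit G′ and G″ together to two Maxwell modes, retaining a single mode only where residuals and an information criterion show that it suffices. Rank by the slower time, provided its inverse lies within the measured range, and leave differences within the bootstrap uncertainty unresolved.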